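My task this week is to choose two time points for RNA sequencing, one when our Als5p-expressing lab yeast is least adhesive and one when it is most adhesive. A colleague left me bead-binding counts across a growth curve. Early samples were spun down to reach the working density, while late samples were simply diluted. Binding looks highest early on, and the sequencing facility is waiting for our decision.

I should repeat the curve on cells taken straight from buffered medium before booking any sequencing. Als5p is force-sensitive, and a lone round of pelleting and soft resuspension can make cells bind over one and a half times as well. Only the early samples got that treatment, so the early peak could be our own doing.

I'll set the working density to that of the thinnest sample and gently dilute later ones with matching medium. Separate aliquots will serve for density readings. Each assay gets 1 mL of slowly pipetted, unvortexed cells, beads at one per ten cells, and a constant ten minutes at 170 rpm, followed by our normal count.

I don't know whether growth phase changes the response to pelleting, and the evidence is too limited to borrow a correction factor. At an early and a late point, I'll therefore also spin a portion and resuspend it in its own medium, with three replicates from each of two cultures. Dividing by unspun binding exposes the handling contribution. The unspun curve alone will set the sequencing times.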